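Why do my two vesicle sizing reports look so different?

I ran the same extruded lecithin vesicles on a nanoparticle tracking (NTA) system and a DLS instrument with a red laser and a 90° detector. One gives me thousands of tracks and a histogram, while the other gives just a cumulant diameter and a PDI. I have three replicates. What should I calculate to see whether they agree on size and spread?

Reduce NTA to a mean and a relative variance, and leave it weighted by number. It is tempting to mimic DLS by applying the shell weight d⁴[sin(qd/2)/(qd/2)]², with diameter d and scattering vector q. However, that typically puts the relative variance some 40% below PDI without improving agreement between the means. Nor can it recover vesicles the camera missed.

Sizing each track directly tends to exaggerate the spread, so obtain the distribution by iterative maximum likelihood. Update an initially uniform distribution until chi-squared for the histogram of mean squared displacements changes by less than 1%.

Using the fitted counts, compare m = ΣNᵢdᵢ/ΣNᵢ with your cumulant diameter, and ΣNᵢ(dᵢ − m)²/(m²ΣNᵢ) with your PDI. Report both pairs with their weightings, and use both spreads to judge uniformity.

Spreads within about 0.05 are normal. So is an NTA mean up to a fifth lower, or up to 40% lower when PDI approaches 0.3. Beyond that, run monodisperse beads and look for aggregates.

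This guidance has a narrow basis. For other angles or particles, try both weightings on several preparations first.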